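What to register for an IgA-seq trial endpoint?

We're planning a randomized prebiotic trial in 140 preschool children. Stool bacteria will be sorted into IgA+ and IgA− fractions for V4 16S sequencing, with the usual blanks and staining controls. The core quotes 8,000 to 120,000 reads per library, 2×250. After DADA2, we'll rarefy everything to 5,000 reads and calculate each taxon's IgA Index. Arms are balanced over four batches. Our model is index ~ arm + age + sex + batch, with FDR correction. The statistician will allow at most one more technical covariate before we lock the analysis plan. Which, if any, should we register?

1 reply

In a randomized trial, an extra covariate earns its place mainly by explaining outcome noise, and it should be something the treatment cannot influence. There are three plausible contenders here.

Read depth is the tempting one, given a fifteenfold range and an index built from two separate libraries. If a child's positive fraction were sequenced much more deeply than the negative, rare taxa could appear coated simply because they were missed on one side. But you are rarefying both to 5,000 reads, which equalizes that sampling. Does it also equalize detection? DADA2 runs first and can discard a rare variant in a shallow library while keeping it in the deeper partner. Subsampling cannot restore it, and a zero replaced by a small pseudocount can move a logarithmic index a long way. Imbalance between a child's fractions could therefore survive rarefaction, though I can't say how strongly.

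The other contenders are less attractive. The percentage of coated bacteria may respond directly to the prebiotic, and sort purity is partly covered by batch and your staining controls.

I would register log2(IgA+ reads / IgA− reads), recorded for each child before rarefying, and test its effect on the index. Since read yield might partly reflect real coating, report the arm effect both with and without it.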